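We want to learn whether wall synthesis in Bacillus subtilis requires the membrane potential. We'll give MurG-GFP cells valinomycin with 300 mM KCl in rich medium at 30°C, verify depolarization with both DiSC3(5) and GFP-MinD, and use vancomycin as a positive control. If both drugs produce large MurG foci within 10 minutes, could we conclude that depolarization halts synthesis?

Dye interference would ordinarily be a concern, but your MinD assay supplies an independent check.

The difficulty is in treating an enzyme's position as evidence of activity. An enzyme carried along by its surroundings can resemble an inhibited one while the pathway keeps running.

MurG accompanies fluid membrane domains, and valinomycin clusters them, probably through its effect on MreB. Matching vancomycin's large foci would therefore tempt you to report an arrest that you hadn't demonstrated.

Look at the remainder of each cell. Valinomycin leaves MurG membrane-bound, with small foci alongside the large ones. Vancomycin abolishes the small foci, and nisin additionally releases MurG into the cytosol. Score these features separately at 10 and 30 minutes.

Then address synthesis by overlaying two GFP-MreB images taken 30 seconds apart. Assess only unclustered, membrane-bound MreB, since the clusters can be static anyway. Expect complete overlap with vancomycin and continued movement with valinomycin, which would argue against a complete halt, although this assay can miss indirect, membrane-mediated effects on synthesis.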